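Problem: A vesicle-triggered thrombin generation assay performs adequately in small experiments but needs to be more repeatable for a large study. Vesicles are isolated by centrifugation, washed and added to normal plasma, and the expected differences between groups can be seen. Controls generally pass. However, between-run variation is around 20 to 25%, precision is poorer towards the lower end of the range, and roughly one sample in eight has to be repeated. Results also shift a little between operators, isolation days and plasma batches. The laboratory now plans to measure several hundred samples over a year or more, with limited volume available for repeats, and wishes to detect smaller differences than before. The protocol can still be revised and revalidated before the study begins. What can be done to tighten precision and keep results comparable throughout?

My best bets are variable vesicle recovery during washing and, at the low end, the plasma's tissue factor pathway inhibitor (TFPI) damping a weak trigger, followed by plasma differences and contact activation. To check, have two operators isolate one pool on three days, then assay those preparations together, alongside a frozen vesicle stock tested across several runs. Scatter between preparations implicates isolation, while scatter in the stock implicates the assay.

1. Fix the rotor, spin and washes, for example 20,000 g for 30 minutes, and leave a constant residual volume to protect the pellet. If recovery stays erratic, try size exclusion, accepting some dilution.
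2. If weak samples give late or unfinished curves, preincubate the plasma, including that for calibrators, with inhibitory anti-TFPI antibodies for 15 minutes at 37 °C, unless TFPI regulation is your question. Titrate from 100 µg/mL, checking that curves finish and blanks stay flat. Increasing vesicle input can also help.
3. Reserve one vesicle-depleted plasma pool in single-use aliquots, plus single reagent lots, with 30% spare. Collect it in low-contact-activation citrate tubes, such as Sarstedt Monovette, checking blanks since tube effects are less certain. Bridge any changes using about 20 samples.
4. If tissue factor alone is your target, add 4 µM phospholipid and test corn trypsin inhibitor at around 50 µg/mL, ideally added at pool collection. For total activity omit both, as they mask the vesicles' phospholipid and contact-pathway contributions.
5. Standardise thawing, timing and prewarming at 37 °C, and use triplicates where volume allows.
6. Include a blank, low and high controls and a normalising vesicle reference on every plate, plus an extraction control per isolation batch.
7. Balance groups across batches, keeping each participant's samples together.

Revalidate towards a between-run CV below 15%, setting the quantification limit and repeat rules beforehand. If weak samples remain noisy, a tissue factor-dependent factor Xa assay is a useful fallback.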